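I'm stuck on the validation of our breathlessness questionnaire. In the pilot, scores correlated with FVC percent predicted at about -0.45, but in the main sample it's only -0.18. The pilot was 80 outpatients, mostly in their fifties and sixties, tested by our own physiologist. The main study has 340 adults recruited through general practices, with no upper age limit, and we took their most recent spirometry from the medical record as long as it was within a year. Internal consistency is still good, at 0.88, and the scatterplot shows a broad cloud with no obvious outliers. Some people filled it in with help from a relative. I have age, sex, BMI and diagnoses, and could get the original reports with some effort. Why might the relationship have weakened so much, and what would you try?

My first suspect is the spirometry from the records, followed by the change in population. An alpha of 0.88 is reassuring about consistency, though it doesn't establish validity.

- The percentages probably mix reference equations, which diverge particularly in the very old, and practice tests often underestimate FVC through short blows. Recalculate from litres using one GLI set, and exclude poor traces.
- Primary care patients may have a narrower FVC range and more breathlessness from obesity, heart disease or airflow obstruction. Compare the samples' SDs, stratify by diagnosis, and adjust for age, sex and BMI.
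- Tests up to a year old may have been done during an exacerbation. Try restricting to those within three months.
- Relatives may influence answers, so compare assisted and unassisted responses if you can identify them.

The pilot may also have been lucky, as its 95% interval runs from about -0.26 to -0.61.

Start by rerunning the correlation in people resembling the pilot in age and diagnosis. Recovery points to case mix or age-related prediction problems. Then pull about 50 reports across ages and practices, and retrieve the rest if equations or quality vary.

If it stays weak, have your physiologist test 80 to 100 participants with same-day questionnaires. Add the mMRC scale and a walk test, since even good breathlessness measures track FVC only modestly, and report these analyses as exploratory alongside the original result.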